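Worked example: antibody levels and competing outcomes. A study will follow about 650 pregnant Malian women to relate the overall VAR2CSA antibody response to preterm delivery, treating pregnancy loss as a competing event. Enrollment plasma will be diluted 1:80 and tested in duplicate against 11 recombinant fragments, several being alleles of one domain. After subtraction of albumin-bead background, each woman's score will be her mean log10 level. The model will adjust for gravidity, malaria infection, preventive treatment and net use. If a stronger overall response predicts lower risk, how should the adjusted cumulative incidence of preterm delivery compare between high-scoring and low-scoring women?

The score summarises the overall response, since a mean of log10 levels is the logarithm of their geometric mean. Averaging could dilute an association confined to one domain, and including several alleles gives that domain extra weight. Serious masking would require the relevant antibodies to vary largely independently of the rest. Responses to VAR2CSA fragments generally rise together with exposure during pregnancy, however, and the stated premise concerns the overall response. The averaging therefore limits conclusions about particular domains without changing this prediction.

Antibodies also mark exposure. A woman with placental infection may have both boosted antibodies and a higher risk of preterm delivery, while a multigravid woman may have high levels and lower risk for other reasons. These influences could distort a crude comparison considerably, but the model adjusts for gravidity, infection and prevention. Residual confounding remains a reason to avoid claiming causation, although it gives no grounds to reverse an association that is assumed to be protective.

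The competing event needs a little arithmetic. If high-scoring women lose fewer pregnancies, more remain able to deliver preterm, which could raise their cumulative incidence despite a lower hazard. As a rough illustration, reducing early losses from 6% to 3% enlarges the remaining group by only about 3%. That would offset only a very weak association, and would barely affect a hazard reduction of 20–30%.

High-scoring women should therefore have the lower adjusted cumulative incidence of preterm delivery. Their curve should lie below that of low-scoring women as preterm births accumulate, with both reaching their final values at 37 weeks. In a Fine–Gray model, this corresponds to a subdistribution hazard ratio below one per unit of score, where one unit is a tenfold increase in geometric mean antibody level. The size of the gap cannot be derived from the information given.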